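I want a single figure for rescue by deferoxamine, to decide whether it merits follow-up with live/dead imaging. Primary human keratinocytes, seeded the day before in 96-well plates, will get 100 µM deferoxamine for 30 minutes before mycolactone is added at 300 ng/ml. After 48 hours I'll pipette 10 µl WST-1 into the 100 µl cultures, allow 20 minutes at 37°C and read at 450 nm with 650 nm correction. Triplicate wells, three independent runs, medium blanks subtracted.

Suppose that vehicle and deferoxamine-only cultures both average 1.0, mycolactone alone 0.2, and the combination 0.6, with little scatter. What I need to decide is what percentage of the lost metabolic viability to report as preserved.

WST-1 colour reflects tetrazolium reduction driven by cellular NAD(P)H, so it depends on both cell number and activity per cell. Deferoxamine is still present during the assay, which makes it worth asking whether it could generate colour itself. With no real protection, the combination should read about 0.2, so an artefact would have to add 0.4 in 20 minutes. That addition should also lift the deferoxamine-only wells to about 1.4, yet they read 1.0. Deferoxamine is also a poor reductant under these conditions, and although its iron complex absorbs near 450 nm, the few micromolar iron in typical medium would contribute only roughly 0.01 absorbance units or less.

Could that control conceal an effect? Iron chelation can slow proliferation, so fewer cells might be offset by extra chemical colour. However, this would need a large background signal and a coincidentally matching loss of cellular signal, which is unlikely given the chemistry. Simply boosting activity per cell is also a poor explanation, since it would have to triple the output of mycolactone-treated cells while leaving the control reading unchanged.

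I would report that deferoxamine preserved 50% of the metabolic viability otherwise lost to mycolactone, calculated as (0.6 − 0.2)/(1.0 − 0.2). The signal rose from 20% to 60% of vehicle at 48 hours. That merits live/dead imaging, which will show how much of the preserved activity represents additional surviving cells.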